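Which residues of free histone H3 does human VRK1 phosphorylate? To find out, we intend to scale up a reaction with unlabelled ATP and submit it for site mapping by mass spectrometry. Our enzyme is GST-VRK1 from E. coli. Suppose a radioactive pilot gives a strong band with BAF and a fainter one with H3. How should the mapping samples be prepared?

A phosphate records what the whole enzyme preparation did. Mapping locates it without showing whether VRK1 alone would put it there. In radiolabelling assays, taking GST off VRK1 leaves no detectable labelling of free H3, while BAF labelling holds steady, so the BAF band cannot vouch for H3 sites.

It follows that the tag must be varied first. Assay cleaved or His-tagged VRK1 beside the fusion on both proteins, equimolar and below saturation. Expect the H3 band only with the fusion, and scale up only reactions that GST-free enzyme supports.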